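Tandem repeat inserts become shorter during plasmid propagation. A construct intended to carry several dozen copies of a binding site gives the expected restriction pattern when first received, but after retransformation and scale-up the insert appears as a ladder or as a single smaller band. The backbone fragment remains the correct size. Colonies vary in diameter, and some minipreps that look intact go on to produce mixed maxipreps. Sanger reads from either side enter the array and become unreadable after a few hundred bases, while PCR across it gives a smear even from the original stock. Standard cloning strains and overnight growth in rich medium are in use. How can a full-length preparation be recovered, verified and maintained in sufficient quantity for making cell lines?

The array is recombining in the bacteria, and shortened plasmids take over during growth. Go back to the original DNA and change both the host and the growth conditions.

1. Transform NEB Stable or Stbl3, and keep recovery, plates and cultures at 30 °C.
2. Pick 8 to 12 small colonies, since large ones more often carry deletions. Grow them in LB, harvest before saturation, and freeze glycerol stocks immediately.
3. Digest with enzymes that cut just outside the array, running the original stock alongside. Load enough to reveal faint shorter bands. Skip PCR, which smears even on intact repeats.
4. Confirm good clones by whole-plasmid long-read sequencing, checking the read length distribution because a consensus can hide deletions.
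5. Scale up in several 50 to 100 mL cultures, avoiding serial subculture. Digest each prep and pool only the intact ones. Tens of micrograms is ample for making lines, so midipreps will do. With Stbl3, include the kit's optional nuclease removal wash.

If every clone is shortened, gel-purify the full-length insert and ligate it into a low-copy backbone, or order a synthetic array with varied spacers. Keep verified DNA as the master stock. When making lines, favor transposon or targeted integration over lentivirus, which readily deletes repeats, and check array length in the final clones.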